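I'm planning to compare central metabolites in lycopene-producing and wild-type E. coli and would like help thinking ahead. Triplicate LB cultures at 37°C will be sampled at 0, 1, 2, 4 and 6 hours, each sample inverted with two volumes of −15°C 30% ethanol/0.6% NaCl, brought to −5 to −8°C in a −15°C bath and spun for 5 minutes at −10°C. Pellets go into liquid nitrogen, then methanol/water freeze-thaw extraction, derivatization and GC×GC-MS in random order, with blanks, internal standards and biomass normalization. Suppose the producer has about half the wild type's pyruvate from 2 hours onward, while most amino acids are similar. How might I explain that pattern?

Pyruvate turns over within seconds, so the temperature just after quenching deserves a quick calculation. One volume at 37°C plus two at −15°C gives roughly 2°C, perhaps a few degrees more with the heat of diluting ethanol. That drop occurs on mixing and slows enzymes roughly tenfold or more, before the bath takes the sample below zero. Residual activity could shift absolute levels somewhat, but both strains receive the same treatment. To create your pattern, it would have to affect them very differently, and only from 2 hours onward. That is unlikely, so I would read the difference as biological.

The natural explanation is increased demand from the MEP pathway. Its first enzyme, DXS, condenses pyruvate with glyceraldehyde 3-phosphate, and each lycopene requires eight C5 units, hence eight molecules of each precursor. As pathway expression and production build up, this extra draw can lower the pyruvate pool, fitting the delayed onset. The burden of production may also reduce pyruvate supply or overflow.

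Similar amino acid levels fit well. LB supplies amino acids and peptides, so even alanine, valine and leucine need not follow their precursor downward.

I would describe this as a selective shift in pyruvate balance, consistent with diversion into isoprenoids, while remembering that a halved pool does not mean half the flux was diverted. Plotting pyruvate alongside lycopene accumulation and growth will show how closely it tracks production.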